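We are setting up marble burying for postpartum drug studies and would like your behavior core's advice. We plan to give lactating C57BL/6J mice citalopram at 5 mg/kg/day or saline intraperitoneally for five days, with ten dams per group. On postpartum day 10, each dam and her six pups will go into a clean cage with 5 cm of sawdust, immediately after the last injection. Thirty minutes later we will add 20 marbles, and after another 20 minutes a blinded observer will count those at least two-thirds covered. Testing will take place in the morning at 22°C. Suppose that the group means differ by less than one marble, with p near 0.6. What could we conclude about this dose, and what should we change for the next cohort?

My first reading would be that 5 mg/kg does little, but that requires the marble count to reflect drug-sensitive digging in these animals.

Timing doesn't worry me much, since 30 minutes after an intraperitoneal injection is reasonable for citalopram, and SSRIs can reduce burying acutely. The bedding depth and temperature are suitable, and blinding protects the count. The dose is modest, so a weak effect is plausible. Precision matters too: p near 0.6 with 18 degrees of freedom means t is about 0.53, so a difference of 0.8 marbles would imply a standard error of 0.8/0.53 = 1.5 and a 95% interval of roughly ±2.1 × 1.5, or ±3.2 marbles.

What troubles me more is the litter. Marble burying is normally read from a lone adult with little else to do. Here a mother has been moved with six pups to a cage without a nest. She may spend the test gathering and nursing them, leaving both groups with almost nothing buried. Alternatively, she may heap sawdust into a nest and cover marbles incidentally. Either could hide a drug effect, and the 30-minute wait doesn't remove the problem, since she may have settled down to nurse by then. I can't tell from the difference alone whether this happened, although very low saline counts would be suggestive.

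Would removing the pups be worse? Separation could itself alter digging, but dams naturally leave the nest, and 20 minutes is well tolerated by warm ten-day-old pups.

I would conclude only that no effect was detected with pups present, leaving the dose's efficacy unresolved. For the next cohort, I would keep the dose, return each dam to her litter for the 30 minutes after injection, and test her alone while the pups stay warm out of earshot. I would include a higher-dose citalopram group as a positive control. I expect a more interpretable count, but am only moderately confident that the pups are masking anything.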